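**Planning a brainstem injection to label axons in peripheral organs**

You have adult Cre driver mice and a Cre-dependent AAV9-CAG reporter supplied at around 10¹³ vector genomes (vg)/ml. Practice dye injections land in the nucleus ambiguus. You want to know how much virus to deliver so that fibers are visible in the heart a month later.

Axonal labeling takes three to four weeks, but AAV in the ventrolateral medulla can cause sudden toxicity at two to three. Concentrated stock may therefore cost you mice that recovered well from surgery. Dilute it about tenfold in cold sterile PBS, to 1–2 × 10¹² vg/ml, and inject 50 nl at each of three sites along the nucleus. This reportedly avoids the problem while leaving axons in cardiac ganglia detectable by immunostaining. No safe threshold is established, so pilot each lot for the whole survival period, checking weight, breathing and activity daily.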